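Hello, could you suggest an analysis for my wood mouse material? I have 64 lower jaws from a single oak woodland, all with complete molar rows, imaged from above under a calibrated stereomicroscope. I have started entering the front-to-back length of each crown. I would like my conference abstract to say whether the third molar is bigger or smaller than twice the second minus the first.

Measure widths too, and multiply by length to get areas for all 64 jaws. A slender third molar can exceed its predicted length yet miss its predicted area, and neither measure has priority.

Calculate each mouse's D = (M3 − 2M2 + M1)/M1 both ways, then bootstrap a 95% interval for each mean. Write "bigger" only if both intervals are above zero, or "smaller" if both are below. Otherwise, give the two results separately and look at width ratios. Such reversals are documented in only one species, so don't assume the outcome.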